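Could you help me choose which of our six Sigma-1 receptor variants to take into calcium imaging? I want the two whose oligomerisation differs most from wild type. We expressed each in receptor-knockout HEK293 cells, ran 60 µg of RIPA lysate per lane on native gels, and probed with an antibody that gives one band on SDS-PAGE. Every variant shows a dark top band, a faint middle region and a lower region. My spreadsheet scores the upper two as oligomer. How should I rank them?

Rescore before ranking. That top band is probably background, which would inflate every score and make the variants look alike. Specificity on SDS-PAGE need not carry over to native gels.

Run untransfected knockout lysate beside wild type at 25 and 60 µg. Background should fade with less lysate, but persistence in the knockout is the deciding test. Confirm that three hours of 2 µM BD-1047 on intact wild-type cells shifts signal from lower (protomer) to middle (oligomer). If both regions vanish in the knockout, calculate middle/(middle + lower) and rank variants by their difference from wild type.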